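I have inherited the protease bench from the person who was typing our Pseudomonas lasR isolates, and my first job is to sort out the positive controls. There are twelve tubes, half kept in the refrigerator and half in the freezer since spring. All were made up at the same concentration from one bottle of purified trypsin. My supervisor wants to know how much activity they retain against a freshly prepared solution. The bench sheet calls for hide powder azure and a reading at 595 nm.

Do I have any reason to change the substrate? For the isolates themselves I would, since a lasR mutant can lose most of its activity against casein and elastin while its filtrate still looks normal on hide. That concern involves a secreted mixture of enzymes whose composition varies between strains. These tubes hold one purified enzyme. If some of the trypsin has become inactive, dye release will fall accordingly, so I can follow the bench sheet.

I will make fresh trypsin at the original concentration and prepare a twofold dilution series. Standards, stored samples and buffer blanks will all receive equal amounts of hide powder and be shaken together at 37°C. After spinning down the solids, I will read A595 and subtract the blank.

My main concern is staying below the plateau of the standard curve, so I will dilute and repeat anything too strong. For each tube, I will report 100 times its equivalent fresh trypsin concentration divided by its nominal concentration. No second substrate is needed.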